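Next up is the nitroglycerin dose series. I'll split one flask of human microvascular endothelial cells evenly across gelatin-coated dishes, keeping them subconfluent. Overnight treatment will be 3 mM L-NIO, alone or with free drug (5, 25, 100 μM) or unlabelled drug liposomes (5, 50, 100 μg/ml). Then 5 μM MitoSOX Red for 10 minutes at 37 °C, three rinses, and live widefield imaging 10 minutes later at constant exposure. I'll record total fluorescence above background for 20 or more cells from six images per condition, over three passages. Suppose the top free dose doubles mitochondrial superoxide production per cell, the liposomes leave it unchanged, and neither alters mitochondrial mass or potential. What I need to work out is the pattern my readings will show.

MitoSOX signal depends on both dye delivery and oxidation. With mitochondrial mass and potential unchanged, and loading and exposure matched, delivery should be comparable. The unlabelled liposomes add no fluorophore, and L-NIO is common to all conditions.

Treatment could change cell density or spreading, but total background-subtracted fluorescence is largely insensitive to the area over which the dye is distributed. Evenly seeded, subconfluent dishes also limit overlap and competition for dye. A very large difference would be needed to mimic or hide a doubling, and nothing here suggests one.

Baseline signal does not cancel in a ratio, however. Some red fluorescence comes from nonspecific oxidation, and at 5 μM some product may bind nuclear DNA. If half the control signal were independent of superoxide, doubled production would read as about 1.5-fold. This would compress the increase without removing it.

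The readings should therefore show higher fluorescence per cell with 100 μM free nitroglycerin than with L-NIO alone, roughly 1.5-fold to twofold, while all three liposome doses stay near the L-NIO baseline. The 5 and 25 μM free doses will probably lie between baseline and the top dose, although the supposition does not fix their values.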